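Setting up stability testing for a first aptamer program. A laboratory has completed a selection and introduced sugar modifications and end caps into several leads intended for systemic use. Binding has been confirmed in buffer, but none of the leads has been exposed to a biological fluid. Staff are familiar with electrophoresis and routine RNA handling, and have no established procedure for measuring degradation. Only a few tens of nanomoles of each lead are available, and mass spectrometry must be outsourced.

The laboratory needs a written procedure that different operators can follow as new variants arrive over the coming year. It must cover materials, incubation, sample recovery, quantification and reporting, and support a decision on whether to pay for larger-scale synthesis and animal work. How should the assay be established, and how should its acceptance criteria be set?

Use a denaturing gel assay that follows loss of full-length aptamer. It needs under a nanomole per lead. Half-lives can differ over tenfold between human sera, so a fixed cutoff in one serum can mislead. Judge leads against a clinically validated benchmark, such as pegaptanib's oligonucleotide, matching PEG status and, where possible, end caps.

Buy a year's supply of at least three separate human sera, plus serum from your intended animal species, none heat inactivated. Rank their activity with the benchmark and freeze single-use aliquots.

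Fold each lead and the benchmark, and incubate in parallel in each serum (90%) at 2 µM and 37 °C. Take 5 µL at 0, 5, 15 and 30 minutes and 1, 2, 4, 8, 24, 48 and 72 hours into EDTA and SDS (10 mM and 0.5% final), add a recovery oligonucleotide of different length, and freeze. For time zero, quench before adding aptamer. Include buffer-only, serum-only and unmodified controls.

Digest with 0.5 mg/mL proteinase K for 30 minutes at 55 °C, heat in formamide, run a 15% urea gel and stain with SYBR Gold. Quantify unsaturated raw images, normalize to the recovery standard and time zero, and fit an exponential decay. For each serum, report half-life, confidence interval, ratio to benchmark, lot and gel images.

Set assay limits from three runs each by two operators. Reasonable starting points are recovery above 70%, between-run variation below 25% and a linear dilution series.

Set advancement criteria beforehand. As a working rule, leads should at least match the benchmark in your most reactive serum. Pegaptanib is injected into the eye, so also require enough stability in ordinary sera for the systemic exposure you need. Keeping 80% intact for a day, for example, requires a half-life near 75 hours. Before scaling up, confirm binding after incubation and send finalists for mass spectrometry, since gels can miss end trimming. Serum stability does not predict kidney clearance, so test any planned PEG conjugate too.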